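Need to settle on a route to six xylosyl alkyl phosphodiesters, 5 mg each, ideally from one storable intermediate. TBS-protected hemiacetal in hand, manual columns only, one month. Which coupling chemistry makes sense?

Go with H-phosphonate coupling. One batch of xylosyl H-phosphonate triethylammonium salt will keep for the month, dry at −20 °C, and each analogue then needs only a one-pot coupling and oxidation followed by deprotection.

- To make the intermediate, treat about 1 mmol of hemiacetal with salicyl chlorophosphite (1.3 equivalents) in dry THF/triethylamine, starting at 0 °C. After an hour or so, quench with triethylammonium bicarbonate and column in dichloromethane/methanol. Separate the anomers now if you can, so you only do it once.
- For each coupling, coevaporate 0.08 mmol of salt from toluene and dissolve in 1 mL of dry 2,6-lutidine. The usual pyridine can displace anomeric phosphorus from reactive silylated sugars, giving a glycosyl pyridinium salt. That isn't certain for your xylose, but I'd use hindered lutidine for both coupling and oxidation. Add the dry alcohol (4 equivalents), then fresh pivaloyl chloride (4.5 equivalents), and follow by phosphorus NMR, allowing about a day.
- Once coupling is complete, oxidise with iodine (1.5 equivalents) in 50:1 lutidine/water for an hour at 0 °C. Wash with thiosulfate and triethylammonium bicarbonate, then run a short column. Phosphorus NMR should show phosphate near or just below 0 ppm, and H1 should still couple to phosphorus.
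- Desilylate with TBAF in THF (2 equivalents per silyl group), exchange the cation on ammonium-form resin and desalt. C18 cartridges suit greasy chains, while short ones need anion exchange with ammonium bicarbonate. Lyophilise and store frozen.

Anomeric phosphates are acid sensitive, so keep 1% triethylamine in all silica eluents and avoid acid-form resin. Deprotection is also risky, because the freed 2-hydroxyl can attack phosphorus under basic conditions. If you see cleavage or a cyclic phosphate at roughly 15 to 20 ppm, try triethylamine trihydrofluoride buffered with triethylamine, using HF precautions. Confirm the anomeric assignment after deprotection, since bulky TBS groups can flip the xylose ring and make couplings misleading.

Spend the first week on the intermediate and the second taking one analogue all the way through. Budget for roughly 40% in the coupling, and scale up if that pilot falls short of 5 mg. Run the other five in parallel in week three, leaving a week for repeats. I'd switch to phosphoramidites only for an alcohol that refuses to couple, as glycosyl amidites are harder to purify and store.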